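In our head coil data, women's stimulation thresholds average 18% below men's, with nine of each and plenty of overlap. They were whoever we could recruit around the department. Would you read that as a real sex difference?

Not yet. It's plausible, but I'd call it suggestive. Thresholds commonly vary between people by around 20%, and with nine per group that would put the 95% interval at roughly 20 percentage points either side of your estimate. That runs from about no difference to a very large one. Overlap doesn't count against it, as you'd expect plenty even with a real effect.

I'd check position and age first. In whole-body coils, larger people generally stimulate more easily, which would predict lower thresholds in men. In a head coil, though, broad shoulders can stop people going fully in. If yours is asymmetric, lying even a centimetre further out can markedly raise the left-right threshold. Thresholds can also rise with age, especially on that axis, so older or shallower-lying men could produce your gap. These effects may differ between coils, so check whether your gap is mostly left-right. Departmental recruitment could also leave the groups different in experience, and seasoned volunteers may judge first sensation differently.

Take one average log threshold per person across matched conditions and calculate a Welch confidence interval. Plot those values, overall and by axis, against head position along the bore from the localizers, head circumference and age, marked by sex, and see whether one person drives the gap. Check too whether anyone never reached threshold, since dropping them biases the means.

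For now, report the difference and interval as exploratory, and base limits on the whole group, allowing for the youngest ages and deepest position you'll scan. To settle it, you'd want about 20 to 25 of each, with similar ages, image-verified positioning and the same instructions.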